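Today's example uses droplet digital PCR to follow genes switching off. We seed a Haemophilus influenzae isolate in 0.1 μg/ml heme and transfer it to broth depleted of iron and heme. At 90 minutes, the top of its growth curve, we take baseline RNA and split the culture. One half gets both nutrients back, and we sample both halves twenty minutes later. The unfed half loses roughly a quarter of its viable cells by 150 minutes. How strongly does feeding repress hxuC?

Fix the seed culture first, starting at about 2 μg/ml heme, and collect fresh RNA before you answer. If that late loss is reproducible, it puts the earlier samples in doubt, including your baseline.

You may object that the baseline came from the top of the curve. But a plate tells you which cells can recover when fed. Their heme reserves probably run low well before they lose that ability, and RNA yields can already be too erratic to use. Droplets will count the molecules in an unreliable extract very precisely. Your repression ratio will still inherit the unreliable baseline.

So here is what you do. Grow seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme levels, including 0.1 and 2 μg/ml. Wash once in phosphate-buffered saline with 0.1% gelatin. Put about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme. Plate every thirty minutes, continuing to at least 150.

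Next, compare total RNA and target yields among independent cultures at every harvest, especially the first. Check that hitA, tbp1 and hxuC climb during starvation and drop after feeding, while ompP2 stays flat. With droplets, divide target copies by gyrA copies, then divide the unfed ratio by the fed ratio. That is the counterpart of 2^(−ΔΔCt), and you should expect a difference of severalfold or more.

Finally, choose the lowest seed level that gives sustained viability, repeatable RNA and clear regulation. If you compare isolates, use one level they all tolerate, or you will confuse strain with treatment.

I cannot tell you when the RNA becomes unreliable or by how much, because the evidence is only qualitative. Nor is 2 μg/ml guaranteed for your strain and medium. Your own replicate cultures must settle that.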